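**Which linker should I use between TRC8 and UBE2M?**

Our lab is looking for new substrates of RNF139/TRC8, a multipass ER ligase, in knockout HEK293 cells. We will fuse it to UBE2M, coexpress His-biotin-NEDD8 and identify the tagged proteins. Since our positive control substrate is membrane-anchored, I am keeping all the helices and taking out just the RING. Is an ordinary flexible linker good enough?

**Best answer:** A flexible linker is a reasonable start, but I would worry more about how much TRC8 you keep. A fusion with its membrane region intact can show up on a blot while labeling almost nothing. Your control does not necessarily need an anchored bait, either. AMFR's soluble CUE domain, fused to UBE2M, can label membrane-anchored FAF2.

Clone about three RING-free versions at once. Use the smallest cytosolic region that might bind substrates or ubiquitin chains, a longer piece including any neighboring binding region, and your current design.

Express each with tagged NEDD8 in your knockout, with unfused TRC8 as the reference. Verify expression, then require both increased total NEDD8 conjugates and modification of your control substrate. Take only those that pass, ideally two, through nickel and streptavidin purification. Confirm eventual hits using intact TRC8.

The case for short fragments comes from AMFR alone, and they may miss substrates that TRC8 recognizes within the bilayer. That is why you keep the long version in the pilot and choose by activity.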